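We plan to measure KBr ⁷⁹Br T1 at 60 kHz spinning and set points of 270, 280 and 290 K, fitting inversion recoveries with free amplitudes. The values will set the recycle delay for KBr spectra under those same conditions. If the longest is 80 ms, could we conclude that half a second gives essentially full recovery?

Imperfect inversion is the usual concern, but your free amplitudes allow for it.

Your series does resemble a calibration resting on one method, whose repeats cannot expose an error they all share. Near room temperature, KBr's T1 and shift thermometers can differ by about 10 K, and T1 can overstate a span by half. The cause is unknown and laboratories' results vary, so anyone reporting temperatures should check both against methanol.

That trouble requires converting a relaxation time into kelvin, which you never do. You need the time itself, measured under the conditions where you will use it. Half a second exceeds six times 80 ms, giving about 99.8% recovery. Yes, draw that conclusion and use your planned delay.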